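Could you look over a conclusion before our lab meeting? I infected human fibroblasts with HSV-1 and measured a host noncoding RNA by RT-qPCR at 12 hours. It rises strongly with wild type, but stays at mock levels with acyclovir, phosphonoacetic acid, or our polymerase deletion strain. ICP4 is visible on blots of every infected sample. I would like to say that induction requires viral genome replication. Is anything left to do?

Yes. Test an ICP4-deficient virus first. Your three blocks share a side effect: fewer templates make much less viral RNA. A response to the amount of viral expression could vanish in all three, and an ICP4 band cannot show that overall expression is equal. The ICP4 mutant also fails to replicate, but overproduces immediate-early transcripts.

1. Run it beside mock, wild type, and your three blocks, measuring genomes by qPCR, viral gene classes, and your host RNA.
2. Sequence every condition, including the drug treatments. Add spike-ins to equal amounts of total RNA before ribosomal depletion, and check that rRNA is steady.
3. Calculate viral reads divided by spike-in reads, times one million. Library size is a poor denominator because host shutoff varies.

If the mutant induces your RNA without amplifying its genome, replication is not strictly required. Confirm that by northern blot. Expression level would then be a possible explanation, though unproven. If no nonreplicating condition induces it, dependence is plausible, but remains confounded unless one reaches the viral RNA level of an inducing infection.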